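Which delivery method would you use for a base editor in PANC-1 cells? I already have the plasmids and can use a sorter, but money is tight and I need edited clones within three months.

I'd lipofect the plasmids you have and sort. PANC-1 cells transfect adequately, and clones should take eight to ten weeks.

1. Transfect a six-well at 70% confluence with 1.5 µg editor and 0.5 µg guide plasmid, using Lipofectamine 3000 or your lab's equivalent. Add 0.2 µg GFP plasmid if neither is fluorescent. Try two or three guides if possible.
2. At 72 hours, sort the brightest 20 to 30% of live positives. Put single cells into three to five 96-well plates with 50% filtered conditioned medium, and keep the rest as a pool.
3. Sanger sequence the pool and estimate editing with EditR, which is free. This tells you early how many clones to screen. Freeze some as backup.
4. After three to four weeks, genotype about 30 clones, checking bystander bases too. Keep two or three edited clones and an unedited one.

PANC-1 is roughly triploid, so expect partially edited clones. If you need every allele changed and pool editing is below about 30%, retransfect the pool straight away.

If few cells are positive, try a quarter and a tenth of the total DNA with lipid unchanged, since excess plasmid may suppress expression in some lines, and check that pool editing holds up. If delivery is still poor, borrow an electroporator and use the same plasmids. Editor mRNA with a synthetic guide is better if DNA proves toxic, but costs more. I'd skip lentivirus, since editors package poorly and prolonged expression increases off-target editing.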